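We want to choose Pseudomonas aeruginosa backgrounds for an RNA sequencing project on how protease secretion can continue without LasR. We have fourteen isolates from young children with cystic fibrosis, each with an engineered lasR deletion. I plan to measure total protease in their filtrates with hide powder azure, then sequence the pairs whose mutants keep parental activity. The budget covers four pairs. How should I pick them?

Pick them by casein or elastin degradation. In some clinical backgrounds of this kind, a lasR mutant looks unchanged on hide although it has lost roughly two-thirds or more of its activity on those substrates. Your selection rule would favor exactly these mutants, and you could spend the budget explaining the retention of activity that is mostly gone. The reason hide misses the loss is unknown, and a successful PA14 control would not protect you.

Milk agar gives you a simple casein screen.

1. Shake all parents and mutants in synthetic cystic fibrosis medium at 37°C for 24 hours. Include a pair with a known protease loss, preferably from your collection.
2. Measure OD600, filter, and add medium to the filtrates to even out differences in harvest density. Use each frozen aliquot after a single thaw.
3. Prepare an inactive control by holding filtrate at 95°C for 10 minutes. Also dilute wild-type filtrate in series to verify that less activity gives less clearing.
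4. Place 6 mm paper disks on skim milk agar, load each with 30 µL, and incubate for 16 hours at 37°C.
5. Subtract 6 mm from each clearing diameter, and compare every mutant with its own parent.

An established Elastin-Congo Red protocol is an alternative. It mainly reports LasB, whereas casein clearing reflects several enzymes, including AprA, LasB and protease IV. Choose the one that fits your biological question and name it in your selection criteria. Using both has not been shown to be better than using one.

If you want hide for follow-up work, run it beside the milk plates, and keep it only for backgrounds and conditions in which it reproduces a loss seen there.

Exclude from your candidates any mutant that loses casein or elastin activity, whatever its hide value. Sequence up to four pairs that retain activity on your chosen substrate.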